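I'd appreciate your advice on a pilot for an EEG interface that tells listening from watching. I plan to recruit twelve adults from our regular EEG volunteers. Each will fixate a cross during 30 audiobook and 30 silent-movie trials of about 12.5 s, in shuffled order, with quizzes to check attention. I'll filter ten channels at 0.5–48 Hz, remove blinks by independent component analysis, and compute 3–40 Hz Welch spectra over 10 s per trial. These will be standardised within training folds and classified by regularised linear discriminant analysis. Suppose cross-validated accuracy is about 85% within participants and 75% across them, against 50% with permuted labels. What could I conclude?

You could conclude that ten seconds of ten-channel EEG distinguishes audiobook listening from silent-movie watching, and that much of the pattern transfers between people, provided the 75% comes from holding out whole participants. That would be a successful pilot.

Shuffling the trials keeps slow drift and fatigue from lining up with the labels, standardising within training folds avoids leakage, and the permutation result shows that the pipeline does not manufacture accuracy. The ten-point drop across participants is unsurprising, given differences in anatomy and individual rhythms.

The classifier may well lean heavily on alpha, which raises the thought that it is just detecting relaxation during easy audiobooks. For that to undermine the result, people would have to be disengaging during listening in particular. But their eyes are open and fixating in both conditions, the trials are short and interleaved, and the quizzes check that they are following the material. Any general ease that regular volunteers feel in the lab applies to both trial types. Moreover, posterior alpha normally falls during visual processing and rises when attention turns to sound, so it is exactly the signal this interface should use. Even a classifier based entirely on alpha would be doing the job you set it.

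Report each participant's accuracy with a confidence interval, since 60 trials gives a rough standard error of five percentage points, and then move on to a real-time test.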